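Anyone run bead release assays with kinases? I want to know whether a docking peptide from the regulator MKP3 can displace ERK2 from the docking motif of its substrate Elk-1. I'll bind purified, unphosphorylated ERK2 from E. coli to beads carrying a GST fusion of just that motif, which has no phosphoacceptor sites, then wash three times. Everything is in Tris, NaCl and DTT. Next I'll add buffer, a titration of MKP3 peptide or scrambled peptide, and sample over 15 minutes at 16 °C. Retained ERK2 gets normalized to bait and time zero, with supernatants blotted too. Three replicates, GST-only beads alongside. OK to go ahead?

ERK2 will leave the beads to some extent in every tube, because docking interactions are reversible and washing removes the free kinase. The informative quantity is the extra loss with MKP3 peptide. The buffer arm measures spontaneous release over the same 15 minutes at the same temperature, while the scrambled peptide matches composition and net charge, which matters because docking motifs are basic and could weaken binding electrostatically.

With a kinase, a substrate and a phosphatase involved, the MKP3 arm might conceivably differ through chemistry as well as binding. The stated components exclude this. There is no ATP or magnesium, the ERK2 is unphosphorylated, and the bait has no phosphoacceptor, so release cannot follow phosphorylation of Elk-1. A docking peptide also lacks the MKP3 catalytic domain and would have no phosphate to remove. Using only the Elk-1 motif removes any second contact that could hold ERK2 after the docking groove was occupied.

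Unequal bead recovery or loss of the fusion could mimic release, but normalization to bait corrects for that, and normalization to time zero accounts for loading. The supernatant blots distinguish released kinase from degraded kinase, and GST-only beads show how much is held independently of the motif. Three washes may cost considerable signal from a modest-affinity complex, but that loss precedes the additions, affects all arms alike and will be evident in the planned time-zero samples, so it needs no separate pilot.

The remaining limit concerns mechanism. A peptide can increase release by capturing ERK2 that has dissociated and would otherwise rebind the densely packed bait, without actively prying the complex apart. Either route counts as displacement in the ordinary competitive sense, which is what is being asked. Dose-dependent loss from the beads beyond the buffer and scrambled arms, matched by gain in the supernatant across three replicates, would show that the MKP3 sequence competes with the Elk-1 motif for ERK2.

The controls already cover the plausible alternative causes of that result, so the assay can go ahead unchanged.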